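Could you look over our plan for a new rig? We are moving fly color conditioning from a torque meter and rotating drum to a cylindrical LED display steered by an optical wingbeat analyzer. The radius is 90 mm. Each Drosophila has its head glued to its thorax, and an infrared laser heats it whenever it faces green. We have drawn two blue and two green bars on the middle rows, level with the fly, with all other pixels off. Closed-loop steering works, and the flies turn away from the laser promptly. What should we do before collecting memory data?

Move the bars up to about 20° above the eye's equator. Your unlit pixels form a black background, and on black, eye-level bars can yield next to no memory. Flies can still discriminate such bars and escape the laser, so a rig can pass both checks and fail at conditioning.

1. Redraw the display. Use alternating bars 40° wide and 20° high, spaced 90° between centers. Height above the eye equals radius × tan(elevation), so light the rows from about 16 to 52 mm above the eye. If the panels end too soon, raise the display relative to the fly.
2. Control the gluing. View each fly through a scaled eyepiece with its clamp in the working orientation, and level the head before fixing it. Subtract upward pitch from bar elevation to estimate frontal retinal elevation. Gluing heads downward is only a partial substitute for redrawing, since lateral images hardly move.
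3. Find your own optimum. The evidence for +20° is narrow, and your instrument is different. Assign separate flies to each 10° step from −20° to +30°. With the laser off after training, calculate (safe time − punished time)/total time. Compare the groups by Kruskal-Wallis test, then verify your choice in a fresh batch.
4. If memory remains weak, check the heights and heads again, then examine the pretraining heading histogram. Take its Fourier amplitudes at periods of 180°, 120° and 72°, and calculate 2 × A180/(A120 + A72). A result near one suggests no spontaneous pattern preference.
5. For a second diagnostic, use your torque meter, since wingbeat signals would need separate validation. Low-pass filter training torque at 6 Hz and count spikes more than three standard deviations from zero. The index (punished spike rate − safe spike rate)/overall rate should be highest near the elevations that support memory.

Repeat the pilot if you ever adopt a white background, because these angles do not carry over.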